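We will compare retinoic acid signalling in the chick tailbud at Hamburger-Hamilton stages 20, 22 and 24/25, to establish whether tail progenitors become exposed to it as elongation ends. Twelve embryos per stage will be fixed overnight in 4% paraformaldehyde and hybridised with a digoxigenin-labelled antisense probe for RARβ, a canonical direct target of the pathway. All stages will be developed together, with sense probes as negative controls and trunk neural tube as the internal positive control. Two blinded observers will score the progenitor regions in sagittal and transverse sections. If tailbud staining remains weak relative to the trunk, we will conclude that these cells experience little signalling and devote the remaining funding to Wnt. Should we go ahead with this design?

Weak staining is the result that would redirect your funding, so it matters what else could make the tailbud paler than the trunk. Probe penetration is one candidate, but the tailbud is small and exposed, so it should be at least as accessible as trunk neural tube, and sections would reveal a stained rim around an unreached core. Variation in colour development or scoring is another, but developing all stages together, with twelve embryos each and blinded observers, deals with that adequately.

The harder issue is that your positive control is a different tissue. RARβ is a direct target, but its transcription also depends on the available receptors, cofactors and chromatin state. Trunk neural tube expresses it readily, and because RARβ encodes a receptor that drives its own promoter, sustained exposure there can amplify the signal. Tail progenitors have a history of high FGF and Wnt activity, and FGF represses RARβ. They could therefore receive retinoic acid and respond through another receptor, such as RARγ, while making little RARβ transcript. Trunk staining proves that the probe works, and the sense probe measures background, but neither shows that tail cells can report exposure through this gene.

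The comparison also involves different doses. The trunk lies beside somites rich in the synthesising enzyme Raldh2, so a rise sufficient to help end elongation could still look faint against it. The late chick tailbud expresses Raldh2 itself, which makes local exposure a real possibility. Little signalling and meaningful signalling with a poor RARβ response could thus give you the same sections.

I would not go ahead with this decision rule, because I think a false negative is a substantial risk, though not a certainty. Keep the staining series, but test whether retinoic acid beads induce tailbud RARβ at each stage relative to vehicle beads, and assay isolated tailbud tips on retinoic acid reporter cells. Hold the Wnt decision until both results are in.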